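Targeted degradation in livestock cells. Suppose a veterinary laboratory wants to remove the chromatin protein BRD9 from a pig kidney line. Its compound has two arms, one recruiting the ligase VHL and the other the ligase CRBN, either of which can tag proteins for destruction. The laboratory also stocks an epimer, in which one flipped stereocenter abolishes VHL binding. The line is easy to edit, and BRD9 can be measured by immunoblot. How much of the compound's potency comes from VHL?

Delete VHL, and titrate the unchanged compound in matched knockout and wild-type cells. Divide the half-maximal degrading concentration in the knockout by that in wild type.

An epimer can differ in more than VHL binding. In human HEK293 cells, the two-ligase degrader AB3067 becomes tens of times weaker without VHL, yet its epimer is more potent than AB3067 itself. If the pig cells behave similarly, comparing compounds would conceal VHL's role. Accept that comparison only when both compounds give overlapping curves in the knockout. Otherwise, report the unchanged compound's shift.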